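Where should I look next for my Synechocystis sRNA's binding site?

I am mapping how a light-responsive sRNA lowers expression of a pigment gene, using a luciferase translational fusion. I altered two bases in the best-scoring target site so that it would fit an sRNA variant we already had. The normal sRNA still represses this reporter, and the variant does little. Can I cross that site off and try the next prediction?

Keep it on your list. One stretch of an sRNA can recognize two places in a message. An untouched second place could sustain repression by the normal sRNA while remaining mismatched to your variant. Testing candidates only one at a time could lead you to discard two real sites.

Take 10–15 sRNA nucleotides spanning the variant's changes and search the entire leader and early coding region, allowing wobble pairs. Repeat with the best hit masked, then look by eye for short matches, even far from the start codon.

If you find another, draw both duplexes to locate the bases facing your changes. Make reporters compensated at the first, the second and both, preserving the Shine-Dalgarno core, start codon and folding. The last construct matters most and carries four substitutions.

For each, and for the unaltered fusion, divide luminescence with empty vector by luminescence with each sRNA. A preference for the variant that appears only after both repairs implicates both sites. If each singly repaired reporter responds to both sRNAs, they are probably redundant.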